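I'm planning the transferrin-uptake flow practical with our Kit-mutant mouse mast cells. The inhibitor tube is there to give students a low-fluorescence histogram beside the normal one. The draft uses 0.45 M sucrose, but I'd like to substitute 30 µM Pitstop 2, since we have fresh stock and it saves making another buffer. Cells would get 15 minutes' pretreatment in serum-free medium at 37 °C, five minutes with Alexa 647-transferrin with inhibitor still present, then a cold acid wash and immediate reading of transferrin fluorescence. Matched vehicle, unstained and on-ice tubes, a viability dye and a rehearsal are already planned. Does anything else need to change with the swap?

Pitstop 2 at around 30 µM was established mainly for short treatments of adherent cell lines in serum-free medium. Those conditions matter because serum proteins bind the compound, inhibition reverses after washout, and longer exposure increases toxicity. The proposed practical preserves them: the medium is serum-free, the inhibitor remains present during the transferrin pulse, and total exposure is only about twenty minutes. The pretreatment also helps clear unlabelled transferrin from the receptors.

The main difference is the cell type. These mast cells grow in suspension and carry mutant Kit, but their transferrin receptors still enter through clathrin-coated pits, and there is no clear reason for the mutation to bypass that route. The depth of inhibition and the tolerance of the drug could differ from those of adherent lines. The planned rehearsal will show the histogram separation directly, however, and the viability dye will keep dead cells from being mistaken for inhibited ones.

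Pitstop 2 also affects processes other than clathrin-mediated uptake. That would matter if the aim were to assign an unknown cargo to a pathway. Here the route is already known and the tube only has to show reduced uptake, a purpose for which hypertonic sucrose was itself a nonspecific tool.

The readout also carries over. Blocked cells can retain labelled transferrin on their surface, which a cytometer would count along with the internal signal, but the cold acid wash removes it and the on-ice tube shows how complete that removal is. Washing also removes the inhibitor, yet by then the cells are cold, the free label is gone and reading is immediate, so recovery has little opportunity to raise the signal. Compound fluorescence is unlikely to matter in the far-red channel, and the matched vehicle accounts for the DMSO introduced by the swap.

Nothing else needs to change. Substitute 30 µM Pitstop 2 for the sucrose and proceed to the rehearsal as written.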